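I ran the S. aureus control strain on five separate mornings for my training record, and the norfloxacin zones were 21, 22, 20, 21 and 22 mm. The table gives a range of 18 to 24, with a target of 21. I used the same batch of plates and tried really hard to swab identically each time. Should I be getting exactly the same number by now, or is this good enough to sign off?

Yes, this is good enough to sign off, and you shouldn't expect exactly the same number each time. All five readings are within 1 mm of the target, and their mean of 21.2 mm is almost exactly on it, with no sign of drift.

Small differences in inoculum, agar depth and where you judge the zone edge will move a reading by a millimetre or two, however experienced you are. That is why the table gives a range, and there is nothing in your swabbing to correct.

Take the five results to your trainer with the dates, strain number, plate and disc lots, and the version of the QC table. If your lab's procedure requires a set number of runs or a second reader, just complete those in the same way.

Once you are testing routinely, plot your control readings against the target so that gradual changes are easy to spot. Follow up any result outside 18 to 24 mm according to your lab's procedure, and look into a long run sitting consistently above or below the target, especially after changing plate or disc lots.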